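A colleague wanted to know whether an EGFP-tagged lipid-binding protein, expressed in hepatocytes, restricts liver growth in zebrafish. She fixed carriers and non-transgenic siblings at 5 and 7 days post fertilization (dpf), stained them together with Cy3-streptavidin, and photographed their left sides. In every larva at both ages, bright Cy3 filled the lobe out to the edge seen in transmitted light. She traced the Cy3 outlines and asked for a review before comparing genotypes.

Her tracings are suitable, and she should run the comparison.

The concern with this design is that streptavidin binds endogenous biotin, so its signal depends on the condition of the hepatocytes. A transgene can remove that signal from carriers alone. With UHRF1 overexpression, staining disappears between 5 and 7 dpf although the liver remains, and Cy3 outlines then exaggerate shrinkage. Such a line calls for tracing carriers by EGFP and siblings by Cy3, after confirming that the labels agree at an age when carriers show both.

Here, however, Cy3 reached the anatomical edge in every larva, including the older carriers. The stain therefore marks the same structure in all the groups being compared, and changing labels would gain nothing.

She should keep Cy3 throughout, exclude gut and yolk from each outline, and compare carriers with siblings separately at each age. The result should be reported as a difference in projected left-lobe area, with its confidence interval and a sentence stating that staining was complete in both genotypes.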